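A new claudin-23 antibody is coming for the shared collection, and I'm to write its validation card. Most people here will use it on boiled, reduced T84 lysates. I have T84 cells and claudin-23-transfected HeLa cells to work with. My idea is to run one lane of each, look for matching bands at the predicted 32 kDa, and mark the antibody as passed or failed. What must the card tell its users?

Requiring matching bands could make me fail a good antibody. Claudin-23 runs at 32 kDa in transfected HeLa, yet at about 130 kDa in boiled, reduced T84 lysate, and the reason is unknown. Our new antibody may show a different pattern, so knockdown must decide.

I'll blot T84 cells carrying each of two independent shRNAs beside a non-silencing control, matched for confluence and differentiation, and image the uncut membrane from 15 to 250 kDa. The card will give the apparent mass of whichever band falls with both shRNAs, along with my sample preparation.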